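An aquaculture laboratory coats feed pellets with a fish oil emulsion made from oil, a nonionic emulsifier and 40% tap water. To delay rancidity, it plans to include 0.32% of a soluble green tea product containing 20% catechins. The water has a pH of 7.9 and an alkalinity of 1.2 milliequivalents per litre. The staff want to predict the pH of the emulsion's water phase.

The final pH reflects a balance between all dissolved acids and the water's bicarbonate. For a dose d in g/kg and water fraction w, the powder concentration is approximately C = d/w. Here, C = 3.2/0.40 = 8 g/L.

Catechins, with pKa values near 8, release few protons, so counting only them suggests near neutrality. However, the remaining 6.4 g/L may include acid added for stability, making that prediction two or more units too high.

Alkalinity, A, is the acid needed to bring the water down to pH 4.5. Define B as the base needed to bring the whole powder, dissolved at C in distilled water, up to that same endpoint. Measure it by titration: B = 1000 × base normality × titrant volume/sample volume, in milliequivalents per litre.

Because the endpoints match, B greater than A implies a pH below 4.5. Here, B must exceed 1.2. If it does not, or the solution starts above 4.5, expect a higher pH.

Brands differ, so verify by measuring the powder in the laboratory's tap water and then the emulsion's separated water.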